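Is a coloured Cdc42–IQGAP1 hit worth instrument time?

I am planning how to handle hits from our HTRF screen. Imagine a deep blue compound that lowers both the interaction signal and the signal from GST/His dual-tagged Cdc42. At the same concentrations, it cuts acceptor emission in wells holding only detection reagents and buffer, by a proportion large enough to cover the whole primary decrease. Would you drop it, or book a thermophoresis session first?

I would drop it as optical interference, and your reagent-only wells are the reason.

There is a case where dropping a hit for partner-free activity is a mistake. Some compounds that disrupt native Cdc42–IQGAP1 lower the signal from dual-tagged Cdc42 while leaving a matched His-GST control untouched. If the dual-tagged result were all you had, you would hold the compound, titrate it against His-GST, and test for selective binding to Cdc42 if the tags alone were spared. That rescue depends on the effect disappearing when Cdc42 is taken away.

In your example the effect persists with no Cdc42, no IQGAP1 and no tagged protein of any kind. It occurs at the relevant concentrations and is big enough to explain the primary result. The same loss of emission would also pull down the dual-tagged wells, so nothing remains for target binding to account for.

Record the reagent-only result as the reason for exclusion, remove the compound from the hit list, and save the thermophoresis session for another candidate.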